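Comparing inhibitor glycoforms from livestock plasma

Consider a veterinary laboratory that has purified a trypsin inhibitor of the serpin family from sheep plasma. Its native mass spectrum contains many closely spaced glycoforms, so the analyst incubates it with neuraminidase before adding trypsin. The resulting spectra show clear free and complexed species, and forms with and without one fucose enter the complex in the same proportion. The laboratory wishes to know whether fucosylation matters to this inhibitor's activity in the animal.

Concluding that fucose is irrelevant would extend a result on altered protein to a molecule that was never tested. A residue can remain in place while the structures it acts through are removed. In human alpha-1-antitrypsin M1V, core fucose promotes elastase complex formation, seemingly by orienting sialylated glycan arms, and desialylation cancels the benefit. Human antichymotrypsin, however, retains glycan effects after the same treatment. Neither precedent settles the matter for sheep.

The analyst should therefore expose undigested and fully desialylated portions to an identical, substoichiometric amount of trypsin. Within each genetic variant, peaks differing only by fucose (146 Da) are paired. Each peak yields R, its complex intensity divided by its free intensity, and each pair yields F = R(monofucosylated)/R(non-fucosylated). At least three independent experiments are required.

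An F that departs from one only in undigested material indicates an effect that depends on sialylation. An F within tolerance of one in both states, uncertainty included, supports a shared reference. Where the undigested spectrum cannot be resolved, the question about the natural protein remains open.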